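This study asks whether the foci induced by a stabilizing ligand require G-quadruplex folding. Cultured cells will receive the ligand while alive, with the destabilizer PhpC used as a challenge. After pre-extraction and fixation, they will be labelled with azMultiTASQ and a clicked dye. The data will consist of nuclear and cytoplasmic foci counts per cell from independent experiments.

The primary outcome will be the ligand-induced rise over a matched background. Each experiment must therefore include PhpC alone (P) alongside vehicle (V), ligand (L) and PhpC followed by ligand (PL). Although it is a destabilizer, PhpC can increase counts in this preparation, modestly in nuclei and around fourfold or more in cytoplasm. A direct contrast of PL with L would mix that increase with any suppression.

Cells will receive 20 µM PhpC for one hour before a further four hours with a low, subtoxic, effective ligand dose. Thresholds will stay constant within experiments, and nucleoli will be masked.

For each compartment and experiment, we will calculate R = (PL/P)/(L/V) from mean counts, then test log R across experiments. We will conclude suppression only if L/V is clearly greater than one, R is less than one, and PL − P is less than L − V without saturation of the count. The last condition guards against ratios shrinking merely because the background rose.

Since support for this behaviour is still preliminary, P/V will be reported as a separate outcome.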